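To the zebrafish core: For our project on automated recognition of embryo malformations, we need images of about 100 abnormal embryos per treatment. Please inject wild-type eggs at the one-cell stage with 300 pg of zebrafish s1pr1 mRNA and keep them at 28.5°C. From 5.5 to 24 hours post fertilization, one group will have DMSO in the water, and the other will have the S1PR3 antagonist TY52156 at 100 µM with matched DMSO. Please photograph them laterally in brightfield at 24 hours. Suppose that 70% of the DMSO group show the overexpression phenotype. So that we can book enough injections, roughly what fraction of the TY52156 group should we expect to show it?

It is tempting to reason from the labels: the injected message encodes S1pr1, the drug blocks S1PR3, and so both groups should show 70%. But selectivity holds only over a range of concentrations. TY52156 acts on its preferred receptor at around a tenth of a micromolar, and your bath contains roughly a thousand times that. S1pr1 is a close relative with a similar binding pocket, and a preference among mammalian receptors need not carry over to fish.

Next, ask whether enough drug reaches the cells. The chorion, the yolk and limited solubility can all lower the free concentration. Still, this is a small, lipophilic molecule applied for more than eighteen hours, and even a tenth of the bath concentration could inhibit a related receptor. We should therefore expect substantial inhibition of the very protein you are overexpressing.

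Timing could preserve the phenotype if the damage were already done before treatment. However, 5.5 hours is about the start of gastrulation, so the drug is present during the cell movements that excess S1P signalling is likely to disturb. Matched DMSO takes care of the solvent. The drug might also cause deformities of its own, but those would be a different phenotype, and counting them together would mislabel your training images.

For booking, divide the images needed by the expected fraction. At 70%, you need about 145 surviving embryos. If suppression leaves around 10%, you need about 1,000, before allowing for losses.

Expect roughly 10% in the TY52156 group, because this dose risks blocking S1pr1 too. I think strong suppression is more likely than not, although the exact fraction is a rough estimate. Book about 1,300 injections for that group and 200 for DMSO, and score the overexpression phenotype separately from any general drug toxicity.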